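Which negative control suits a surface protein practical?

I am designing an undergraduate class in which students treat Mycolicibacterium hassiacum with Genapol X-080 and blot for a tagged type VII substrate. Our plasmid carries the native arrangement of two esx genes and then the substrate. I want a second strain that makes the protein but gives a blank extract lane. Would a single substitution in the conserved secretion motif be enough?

Best answer: It might not be. That substitution can keep protein out of the medium while your students still see two equally strong extract bands.

Your better bet is a plasmid lacking both esx genes, which can blank the medium and the extract without stopping production. Change nothing else, and take care to spare the promoter and the substrate's ribosome-binding site. This is not established for every protein, so rehearse before term. You need a convincing whole-cell band, no tag in extract or medium, and normal extraction of a native surface protein.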